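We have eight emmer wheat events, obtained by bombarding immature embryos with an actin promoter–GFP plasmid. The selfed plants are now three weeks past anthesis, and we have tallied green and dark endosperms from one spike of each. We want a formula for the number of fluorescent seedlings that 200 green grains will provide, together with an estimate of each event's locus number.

Answering "200" would count inheritance as though it guaranteed expression. That overpredicts by roughly a tenth on average, and for an occasional event the true answer is zero.

1. Begin with fertilization. The two sperm cells are genetically alike, as are the egg and the polar nuclei, so embryo and endosperm normally receive the same inserts.

2. Each tissue must then express them, which even a constitutive promoter does not ensure. Silencing of complex inserts and triploid dosage are possible, unproven reasons. Grains therefore fall into four classes: both tissues positive (a), endosperm only (b), embryo only (c), and neither (d).

3. To count these, isolate embryos from green and dark grains 20–25 days after anthesis, germinate them for a few days, and pair each score with its endosperm.

4. Positive endosperms total a+b, and positive seedlings total a+c. Because b usually exceeds c, endosperm overcounts.

5. The chance that a green grain's seedling expresses is estimated by a/(a+b). Assuming full germination, the yield is therefore **200 × a/(a+b)**. Calculate this for each event, because pooling hides the complete failures. If n green grains show no mismatch, the 95% upper failure limit is about 3/n.

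6. The endosperm ratio is (a+b):(c+d). Moving every grain from a to b leaves it unchanged, so even a perfect 3:1 cannot establish agreement.

7. For locus number, test each tissue against 1:1, 3:1 and 15:1 using χ² = Σ(observed − expected)²/expected, rejecting above 3.84. Possibly none will fit. Ratios count expressing loci, each of which may contain several copies, and matching ratios do not prove agreement within grains.

8. Retain several events, select on seedling fluorescence, use PCR on dark seedlings to find silent carriers, and recheck the next generation.

The average loss has a narrow basis in cultivar and construct, so let your own paired counts replace it.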